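On an electron microscope grid, certain antibody fragments appear attached to single HIV envelope subunits, while the stabilized three-subunit assemblies lie bare. The assemblies contain the same site, but adjoining subunits probably cover it. A more open assembly can bind. In general, holding a structure tight can keep a probe from a target that is present.

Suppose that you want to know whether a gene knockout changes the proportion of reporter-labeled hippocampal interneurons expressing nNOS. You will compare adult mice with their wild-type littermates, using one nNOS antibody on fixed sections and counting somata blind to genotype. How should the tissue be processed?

Here too a specimen is stabilized before probing, which risks sealing sites away. Paraformaldehyde (PFA) crosslinks probably obstruct nNOS much as the subunits obstruct the fragments. Routine 4% PFA can hide about half the detectable positives, potentially concealing a difference among weakly expressing cells. Since our obstruction is introduced during preparation, we limit it there.

1. Lower both strength and time, using brief 1% PFA in 0.1 M phosphate buffer, pH 7.4. Do not perfuse with 4%.
2. Pilot one, two and four hours at 4°C beside 4% tissue. Use the shortest time preserving morphology and reporter for both genotypes.
3. Expect pyramidal cells to stain, and never use them as negative controls.
4. Inspect processes for staining absent from somata, and report somatic percentages as lower bounds.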